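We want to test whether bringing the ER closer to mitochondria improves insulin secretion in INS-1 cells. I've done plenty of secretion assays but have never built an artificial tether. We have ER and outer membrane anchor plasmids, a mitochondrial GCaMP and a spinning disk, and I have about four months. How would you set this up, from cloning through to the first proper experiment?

I'd build a rapalog-inducible tether, which lets you compare the same cells with and without extra contacts before they adapt. Fuse your outer membrane anchor to FKBP and mCherry, and your ER anchor to BFP and FRB carrying T2098L, which the rapalog AP21967 needs. Both binding domains must face the cytosol, so AKAP1 or TOM20 anchors go at the N terminus, and Sac1 or cytochrome b5 tails at the C terminus. Avoid rapamycin, since mTOR inhibition affects beta cells.

Spend the first month on Gibson assembly and sequencing. Make a short version, one with a helical spacer of about 10 nm, and a control lacking FRB. Very tight contacts can exclude IP3 receptors, so closer isn't always better. Check Addgene first for linkers from the Hajnóczky lab.

In month two, make lentiviral pools and sort for modest expression of both halves, because untransfected cells would dilute any secretion effect. Confirm that the pools still respond to glucose. If you can't use virus, cotransfect a proinsulin luciferase reporter to read secretion from transfected cells only.

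Use month three for validation. Try 100 to 500 nM rapalog for 10 to 30 minutes, and look for the ER half gathering on mitochondria without the network collapsing. Then record mitochondrial GCaMP responses to 100 µM carbachol in calcium-free buffer, and take forward whichever tether boosts uptake most. A linker may also alter targeting or where mitochondria sit, so compare both in your images before putting a difference down to spacing.

For the first proper experiment, run tether and control pools with rapalog or vehicle, in triplicate on three or four separate passages. Add rapalog for the last 30 minutes of the low glucose preincubation and keep it present. Compare 2.8, 8 and 16.7 mM glucose, 8 mM with carbachol, and 30 mM KCl, normalising to insulin content.

A gain with glucose or carbachol but not KCl points upstream of exocytosis. Keep the intermediate glucose even if you trim the design, as maximal stimulation can hide an improvement.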